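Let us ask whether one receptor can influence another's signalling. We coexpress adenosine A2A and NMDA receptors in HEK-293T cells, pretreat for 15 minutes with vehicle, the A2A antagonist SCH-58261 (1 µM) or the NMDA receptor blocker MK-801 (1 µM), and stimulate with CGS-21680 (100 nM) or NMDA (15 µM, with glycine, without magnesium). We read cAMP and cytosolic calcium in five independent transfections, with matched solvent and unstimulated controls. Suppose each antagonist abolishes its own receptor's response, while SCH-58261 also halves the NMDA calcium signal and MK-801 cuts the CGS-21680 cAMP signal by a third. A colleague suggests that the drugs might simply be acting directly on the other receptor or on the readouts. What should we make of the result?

Your colleague's idea is best judged by what each assay senses. The calcium signal reflects entry through NMDA channels, balanced against buffering and removal, while cAMP reflects cyclase activity balanced against breakdown. If the receptors were independent and the drugs selective, each antagonist would abolish its own response and leave the other at the vehicle level.

For direct drug action to explain your result, SCH-58261 would have to block about half the NMDA response, and MK-801 would separately have to inhibit A2A or its cAMP pathway by a third. Although 1 µM is well above what either needs at its own target, neither is known to have those actions at that concentration. SCH-58261's nearest off-targets are other adenosine receptors, and MK-801's better-known ones, such as nicotinic channels and monoamine transporters, generally need higher concentrations and offer no obvious route to cAMP here. Two such unexpected effects together are unlikely.

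Interference with the readouts is less persuasive still. A micromolar compound absorbs far too little light to halve a fluorescence signal, solvent is matched, and a substantial optical artefact would probably disturb baseline readings too.

There is also the question of how a blocker acts when you haven't added its receptor's agonist. Overexpressed A2A has basal activity, and cells release adenosine and glutamate. Removing that background activity could change the other response through PKA or calcium. This is plausible, but it would still be one receptor influencing the other.

I would read the result as good evidence of functional crosstalk in both directions in these cells. It does not by itself show a physical complex, since shared downstream signalling could produce it. To answer your colleague directly, test each drug in cells expressing only the other receptor, where I would expect the cross-inhibition to disappear.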